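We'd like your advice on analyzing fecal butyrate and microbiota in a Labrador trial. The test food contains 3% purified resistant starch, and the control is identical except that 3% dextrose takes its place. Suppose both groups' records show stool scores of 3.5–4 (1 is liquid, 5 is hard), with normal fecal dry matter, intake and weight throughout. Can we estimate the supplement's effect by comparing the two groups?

Yes. Dextrose controls mislead when they make dogs ill, as starch-free food with about 45% does in Beagles. Experience differs among labs, and a smaller dose alone wouldn't guarantee tolerance, so your own records are the thing to check. Those you describe show healthy dogs, and the foods otherwise match.

Compare butyrate between groups, adjusting for baseline if available, and report the difference with its confidence interval. Run your usual microbiota comparison and include the tolerance records in the report. Keep the control in the analysis.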